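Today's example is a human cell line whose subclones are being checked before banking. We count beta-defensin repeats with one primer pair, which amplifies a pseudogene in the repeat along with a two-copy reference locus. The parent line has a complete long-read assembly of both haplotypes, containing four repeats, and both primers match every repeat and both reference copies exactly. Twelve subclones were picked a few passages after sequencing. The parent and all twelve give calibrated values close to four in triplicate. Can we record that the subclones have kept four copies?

Yes, we can. Before accepting a number like this, ask whether every copy is able to amplify. When you type unrelated people with one primer pair, you usually don't know. Somebody may have inherited a variant under a primer, particularly in a pseudogene, and that copy can vanish from the measurement. A person with five copies then reads as a beautiful four on every repeat. In that setting I would have you write "four detected, five not excluded" until independent markers agreed.

Now look at what we know about these cells. The assembly shows us every repeat, and all the primer sites match, including those at the reference locus. There is no inherited variant to hide a copy. The subclones descend from that same genome, and a fresh mutation in those few dozen bases within a few passages is too unlikely to plan around. The parent also reads four, just as its assembly says it should.

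So check your usual controls, average the triplicates and round to the nearest integer. Record four copies for each subclone and bank them. This question needs no additional assay.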